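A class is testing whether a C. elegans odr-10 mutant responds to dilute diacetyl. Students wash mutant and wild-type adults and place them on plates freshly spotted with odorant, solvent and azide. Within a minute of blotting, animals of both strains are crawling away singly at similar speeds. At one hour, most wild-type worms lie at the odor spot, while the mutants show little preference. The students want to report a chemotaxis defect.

Both strains were crawling singly within a minute of blotting, and that observation guides all three answers.

**1. When does presenting the odor immediately make a strain comparison unfair?**

It does so when one strain starts late. Touch-insensitive mec-4 worms, for example, huddle for some 15 minutes after a wash while the odorant spreads and evaporates. In that case, all strains should be allowed to disperse before the odor is applied, with azide following 5 minutes later.

**2. Does this class need to change its schedule?**

No, it does not. The two strains left the center together and moved at similar speeds, so they encountered the same gradient for the same time. There is no delay for a waiting period to remove, and the ordinary one-hour assay is appropriate.

**3. How should the students score and interpret their plates?**

They should calculate the usual index, (worms at odor − worms at control) / total worms, for each plate and compare strains across independent replicates. A consistently lower mutant index supports a defect in chemotaxis to diacetyl.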